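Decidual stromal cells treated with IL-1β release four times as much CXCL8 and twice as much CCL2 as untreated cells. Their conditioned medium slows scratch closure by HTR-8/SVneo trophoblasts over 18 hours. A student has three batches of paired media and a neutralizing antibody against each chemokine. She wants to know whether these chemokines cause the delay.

**1. Why could a saturating antibody dose mislead her?**

Trophoblasts appear to need baseline CXCL8 and CCL2 but to slow down when there is too much. Near-complete blockade can replace an excess with a shortage, leaving closure slow and hiding the cause.

**2. What should she do instead?**

She should remove only the excess. She can test 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL of each antibody, alone and combined, in the scratch assay itself. Every dose goes into both treated and control medium, with isotype wells matched for total IgG and a serum positive control alongside.

**3. How should she choose a dose and check it?**

Using percentage closure, she calculates rescue as (treated with antibody − treated with isotype)/(control with isotype − treated with isotype). She takes the lowest dose giving nearly 1 without slowing the control, then confirms it and its neighbors on the other batches, retitrating if chemokine levels differ. Evidence for the bell-shaped response is indirect, so she should also add graded recombinant chemokines to control medium and see whether closure slows.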